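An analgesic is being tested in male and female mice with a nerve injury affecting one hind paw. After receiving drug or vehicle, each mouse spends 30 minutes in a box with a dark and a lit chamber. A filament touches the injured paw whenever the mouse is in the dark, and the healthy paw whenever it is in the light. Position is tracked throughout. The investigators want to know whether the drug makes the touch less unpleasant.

Time in light reflects a mouse's starting preference plus whatever avoidance it learns. Subtracting early from late occupancy estimates the learned part.

Suppose vehicle mice shift by A, and the drug removes a fraction f of that shift. The treatment difference is fA. With equal numbers of each sex, the pooled difference is f × (A_male + A_female)/2.

A protocol that produces avoidance in males can produce none in females. If A_female is zero, females show no drug effect whatever f is, and the pooled estimate halves. Session totals can hide this, since flat and rising curves can share an average. You must therefore establish A in each sex first.

1. Calculate percent time in light in six five-minute bins, and plot each mouse by sex and treatment. Avoid cumulative percentages, which are strongly autocorrelated.
2. Calculate shift = last-bin percentage − first-bin percentage.
3. Fit a repeated-measures mixed model with treatment, sex, bin and their interactions. A sex-by-bin interaction warns against pooling, although small groups can miss one.
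4. Make the decisive check within each sex. Vehicle mice should prefer the dark overall yet move increasingly toward the light. Examine their mean shift, its confidence interval and how many individuals rise.
5. If a sex fails, show its data and call its drug effect inconclusive. Pool only if both pass and behave similarly.
6. Where controls pass, estimate vehicle shift minus drug shift, with a confidence interval. Size groups from pilot variability.
7. Check crossings for sedation, remembering that they can track time in light. Measure withdrawal thresholds, because sensory analgesia can also reduce avoidance.

Evidence for failure in females is thin, and the cause is unknown, so pilot both sexes with sham and unstimulated controls. Failure justifies neither excluding females nor concluding that they hurt less.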